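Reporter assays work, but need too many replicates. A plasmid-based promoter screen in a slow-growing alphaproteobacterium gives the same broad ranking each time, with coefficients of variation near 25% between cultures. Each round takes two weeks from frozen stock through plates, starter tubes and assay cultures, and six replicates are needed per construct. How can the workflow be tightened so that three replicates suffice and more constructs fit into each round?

I would first standardise the inoculum and the growth phase at measurement. Three replicates match your present precision once the coefficient of variation falls to about 18%, which is a realistic target.

The likeliest source of scatter is starters of different ages, which leave cultures at different stages when read. Grow three independent, verified clones per construct to mid-exponential phase and freeze single-use aliquots at a matched OD in 15% glycerol. Inoculate starters directly from these, dilute to an OD of about 0.02, and allow at least four doublings before measuring. Skipping plates should save several days per round. Take three or four readings during exponential growth and compare constructs over the same OD window, subtracting the signal from a promoterless control.

Next comes variation in plasmid copy number or retention. Use fresh antibiotic and, if scatter persists, add a constitutive second reporter to the backbone and use the ratio. Growth under selection does not prove retention, so also check your actual constructs by qPCR against a single-copy chromosomal gene. Below one plasmid per chromosome, try a marker whose antibiotic stops wild type quickly and leaves no survivors. In Rhodopseudomonas palustris CGA009, default to gentamicin, because kanamycin maintains some origin and cargo combinations poorly. Other species need their own check.

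Uneven aeration and evaporation also matter in long incubations. If your strain grows without clumping, use 96-well deep-well plates with about 0.5 ml per well, breathable seals and fast, humidified shaking. Randomise positions and fill the outer wells with medium. That leaves room for 18 constructs and two controls in triplicate. Use 24-well blocks if growth is poorer than in tubes.

To find which source dominates, run one pilot with a strong and a weak promoter. Take four colonies of each, split each starter into three cultures, and read each culture twice. Differences between starters point to inoculum history or clone, differences between sister cultures to growth conditions, and differences between readings to the measurement itself.

Include the same reference promoter on every plate, and start a new batch each week so that rounds overlap. If variation stays above 18%, screen in triplicate anyway, since your broad ranking is reproducible, and reserve six replicates for close calls. Move finalists to a single chromosomal site if small differences matter.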